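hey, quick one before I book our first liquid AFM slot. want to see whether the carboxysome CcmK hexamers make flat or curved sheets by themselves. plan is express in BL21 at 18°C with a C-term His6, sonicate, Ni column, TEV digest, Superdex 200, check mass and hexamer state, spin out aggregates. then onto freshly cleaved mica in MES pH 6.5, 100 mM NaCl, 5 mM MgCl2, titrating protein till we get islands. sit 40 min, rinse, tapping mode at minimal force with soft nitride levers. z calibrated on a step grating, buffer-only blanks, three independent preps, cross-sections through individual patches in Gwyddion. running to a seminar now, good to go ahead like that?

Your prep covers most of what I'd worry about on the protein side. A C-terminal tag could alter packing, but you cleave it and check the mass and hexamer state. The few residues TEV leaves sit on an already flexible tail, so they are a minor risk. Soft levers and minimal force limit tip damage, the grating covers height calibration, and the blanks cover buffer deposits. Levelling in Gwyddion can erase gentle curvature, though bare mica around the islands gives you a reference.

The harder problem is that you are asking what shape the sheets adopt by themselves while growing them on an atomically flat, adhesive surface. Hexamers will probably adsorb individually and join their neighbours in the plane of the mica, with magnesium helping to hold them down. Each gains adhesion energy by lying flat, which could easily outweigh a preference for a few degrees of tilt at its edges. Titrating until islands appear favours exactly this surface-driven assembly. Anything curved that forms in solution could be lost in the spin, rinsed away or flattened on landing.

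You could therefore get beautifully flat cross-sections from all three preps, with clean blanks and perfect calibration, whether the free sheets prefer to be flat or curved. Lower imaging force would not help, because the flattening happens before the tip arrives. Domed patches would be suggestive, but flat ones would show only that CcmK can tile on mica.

So is cleaving the tag really the neutral choice? It seems safe because it brings the protein closer to native, but that assumes the tag can only add artefacts. Something has to hold the sheet on negatively charged mica. Without the flexible, partly cationic tail, the hexamer's own face must do it, and that is the contact most likely to flatten it.

You couldn't predict from this whether a tag leaves enough freedom. That part comes from a small amount of experimental data on these shell proteins: C-terminally tagged hexamers can form dished patches about 30 nm across, while untagged ones can need magnesium and much more protein and then lie flat. The tag probably acts as a short tether. These patches grow on the surface from hexamers, so your clearing spin can stay.

Book the slot with two changes. Keep the His6 and its whole linker, and leave out the MgCl2. Deposit about 50–100 ng in MES at pH 6.5, wait your 40 minutes, and section isolated islands against bare mica. Some proteins stay flat even when tethered, and any curvature you see won't by itself establish the shape in cells.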